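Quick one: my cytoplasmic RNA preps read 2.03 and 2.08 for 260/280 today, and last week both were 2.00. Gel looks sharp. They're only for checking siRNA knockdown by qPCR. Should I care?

No, those are all good readings. Clean RNA usually gives a 260/280 of about 2.0 to 2.1, and small differences in pH, blanking or concentration easily move it that much. With a sharp gel as well, go ahead with the knockdown qPCR, using equal RNA inputs and your usual no-RT control.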